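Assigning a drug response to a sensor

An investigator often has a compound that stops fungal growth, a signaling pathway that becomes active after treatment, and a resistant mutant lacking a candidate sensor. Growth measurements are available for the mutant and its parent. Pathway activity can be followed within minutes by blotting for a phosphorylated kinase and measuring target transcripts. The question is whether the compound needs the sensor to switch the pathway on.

A mutant that resists growth inhibition can still signal when the drug is present in great excess. One customary high dose may therefore make an important sensor appear dispensable. With fludioxonil, signaling can require the sensor at one to ten times the growth-inhibitory concentration yet partly bypass it at around a hundred times. Dose selection, covered in the first three steps, matters most.

1. Estimate the wild-type IC90, the concentration reducing growth by 90%. Divide every proposed dose by this value. Treat plate estimates as rough guides for liquid culture.
2. Expose both strains to vehicle and approximately 1, 10 and 100 times the IC90, under otherwise identical conditions.
3. Assess dependence at the lowest doses that clearly activate wild type. A mutant that is flat there but responds at the top dose indicates dependence with a high-dose bypass. Report the range over which dependence holds.
4. Measure both phosphorylation and transcripts, comparing each strain with its own vehicle control and with untreated wild type. A deletion can raise resting phosphorylation without raising resting transcript levels.
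5. Challenge an unresponsive mutant with another stimulus, such as osmotic shock for the osmotic stress pathway. A response shows that the downstream machinery works.
6. Test downstream deletions at the highest dose. If removing a component abolishes induction, the additional input probably enters at or above it.
7. Measure growth separately for every strain. Downstream mutants may lose induction and still be sensitive to the drug, so neither measurement substitutes for the other.

The hundredfold figure rests on limited evidence and is not a general threshold. The bypass mechanism is unknown, and under some conditions signaling remains sensor-dependent even at high doses. Repeat the series whenever the strain background, culture age, medium or exposure time changes.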